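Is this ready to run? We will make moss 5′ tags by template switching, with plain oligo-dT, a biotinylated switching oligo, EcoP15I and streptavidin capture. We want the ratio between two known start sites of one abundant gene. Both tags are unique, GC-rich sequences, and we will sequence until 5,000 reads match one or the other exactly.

Any reactive step can add species to an inventory, as when one-sugar surfactants give two-sugar signals in a mass spectrometer, probably by picking up loose sugar. In libraries like yours, reverse transcription can yield byproducts containing the oligo-dT primer. That is why broad surveys benefit from 5′ biotin-TEG on the primer as well as the switching oligo.

To mislead you, though, those byproducts must enter your count or leave it too small. Primer sequence cannot exactly match either GC-rich tag, and your stopping rule fixes the count. Byproducts may well consume some sequencing, but they enter neither side of the ratio. Keep your present oligos, run the plan, and divide one site's count by the other's.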